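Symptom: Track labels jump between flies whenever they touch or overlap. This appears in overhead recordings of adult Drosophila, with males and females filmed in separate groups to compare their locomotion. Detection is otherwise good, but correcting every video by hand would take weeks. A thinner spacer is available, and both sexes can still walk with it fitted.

Remedy: Use 3 mm of headroom for both sexes. Dropping to 2 mm distorts walking more in females, probably because of their size, and can mimic a sex difference. Intermediate heights are untested, and even 3 mm is not proven neutral.

Keep one sex, genotype and treatment per arena, and analyse one average per video. Swaps within such a group usually change its average little, which you should verify on a few corrected recordings. Mixed groups and individual measures still need correction. Examine edge and centre separately, since overall values can conceal changes.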